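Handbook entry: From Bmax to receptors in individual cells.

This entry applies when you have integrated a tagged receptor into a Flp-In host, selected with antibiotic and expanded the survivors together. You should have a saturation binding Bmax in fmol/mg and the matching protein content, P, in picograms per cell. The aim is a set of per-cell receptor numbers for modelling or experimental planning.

1. Calculate M = 0.602 × Bmax × P. This gives the average only.

2. Treat the distribution as unknown, which is the most important step. Selection guarantees resistance, and even with one integration site some receptors range from undetectable to abundant. Assuming uniformity then overcounts responsive cells and understates their receptor numbers. How often this happens is not established, so check each pool.

3. Stain the tag and run flow cytometry, using parental cells to define negatives. Use chilled live cells for surface receptor or permeabilised cells for total receptor, whichever your radioligand reaches, because surface-dim cells may hold receptor inside.

4. Subtract background, scale the intensities to average M and resample them. This preserves the real shape. Use a narrow curve only if you see one tight positive peak.

5. If staining is unavailable, test negative fractions f of 0, 0.25 and 0.5, giving expressers a mean of M/(1 − f) and CVs of 0.35 to 1.5. These values are hypothetical, so conflicting conclusions mean you must measure.

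6. Verify the simulated mean, negative fraction and upper tail, since a correct mean can conceal a wrong shape.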